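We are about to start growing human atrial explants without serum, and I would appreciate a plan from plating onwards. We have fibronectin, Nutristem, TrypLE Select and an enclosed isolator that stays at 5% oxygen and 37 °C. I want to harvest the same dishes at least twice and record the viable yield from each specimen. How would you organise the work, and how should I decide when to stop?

The most important step is to put fresh fibronectin on the dishes immediately after the first collection. In your system, the first harvest is normal, but dishes that are only refed then produce sparse or clumped outgrowth and very few cells. The tissue looks finished even though cells can still be leaving it. They appear to lose their hold and move back into the explant. The likely cause is that TrypLE removes the coating and serum-free medium does not replenish it.

1. Plate the fragments on fibronectin in complete Nutristem, and culture them in the isolator until the outgrowth is ready.
2. On collection day, prepare enough 10 µg/mL fibronectin in saline to cover every culture surface you intend to keep.
3. Lift the outgrowth with TrypLE Select, for which about 7.5 minutes is a working digestion time. Collect the cells, keeping the explants in their dishes.
4. Add the fibronectin solution and leave it for 30 minutes. Do this even where the first outgrowth attached beautifully. Meanwhile, count the viable cells you collected.
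5. Remove the solution, add complete serum-free medium and continue culturing.
6. Inspect the area around the fragments as you feed them. If you find aggregates or bare plastic, consider poor adhesion before deciding that the tissue is exhausted. An empty surface alone is not evidence that cell release has stopped.
7. Collect and count the new outgrowth. Recoated dishes give a robust second harvest.
8. If you want further collections, it is reasonable to recoat after each one, although a benefit past the second harvest is not established. Record those yields separately.

You can omit the recoat when you need no more cells from a dish. For everything else, schedule two harvests with a recoat between them as your standard routine.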